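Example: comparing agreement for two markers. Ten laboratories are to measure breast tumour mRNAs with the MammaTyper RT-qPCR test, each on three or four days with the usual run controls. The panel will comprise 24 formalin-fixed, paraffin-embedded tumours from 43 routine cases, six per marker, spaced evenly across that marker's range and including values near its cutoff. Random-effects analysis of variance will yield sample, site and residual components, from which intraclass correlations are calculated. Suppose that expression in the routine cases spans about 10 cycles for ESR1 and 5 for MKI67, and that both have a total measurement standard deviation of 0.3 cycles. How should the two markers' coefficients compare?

I start from what the intraclass correlation measures, which is between-sample variance divided by the sum of between-sample and measurement variance. Both markers have a measurement variance of 0.3 squared, or 0.09, so any difference must come from how widely their tumours are spread.

If I treat expression as roughly uniform across each range, the between-sample variance is the range squared over twelve. That gives about 8.3 for ESR1 and 2.1 for MKI67, and coefficients of about 0.99 and 0.96. Using just six equally spaced tumours that include both extremes, I get sample variances of 14 and 3.5, and coefficients of about 0.994 and 0.975.

That makes me wonder whether hand-picking the panel inflates the coefficients enough to mislead. For a bell-shaped population, 43 cases would span roughly 4.4 standard deviations, implying standard deviations near 2.3 and 1.1 cycles. The coefficients would then be about 0.98 and 0.93. So there is some inflation, mostly for MKI67, but both remain high and their order is unchanged. ESR1 also tends to be bimodal, which keeps its routine variance large anyway. To erase the difference, selection would have to cancel a roughly fourfold variance ratio, and applying the same spacing rule to both markers preserves it. Including values near the cutoffs, or measuring both markers across all 24 tumours, is unlikely to remove it either.

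I therefore expect ESR1 to have the higher coefficient, roughly 0.99 against 0.96 to 0.98 for MKI67. The gap reflects ESR1's wider biological range, since the laboratories measure both markers equally precisely. I would report the 0.3-cycle standard deviation beside each coefficient so that MKI67's lower value is not mistaken for a noisier assay.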